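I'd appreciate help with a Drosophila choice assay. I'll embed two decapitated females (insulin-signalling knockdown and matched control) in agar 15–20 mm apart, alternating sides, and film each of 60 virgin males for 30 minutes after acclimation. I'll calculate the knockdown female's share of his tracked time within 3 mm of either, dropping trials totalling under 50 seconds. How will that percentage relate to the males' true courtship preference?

The tracker responds to the male's position, so it records courtship together with any resting or walking near a female. Virgin males readily court decapitated females, and orienting, tapping, licking and attempted copulation all occur at about this range. The targets cannot walk away and offer little rejection, and their zones are well separated.

Incidental time is the main competing signal. If it falls equally on both sides, it pulls the score towards 50%. For example, a true 70% preference would read as 66% if a fifth of the zone time were incidental. It would have to dominate to erase a clear preference, which is unlikely for actively courting males. The 50-second cutoff removes many uninterested males, although it cannot exclude every passer-by.

A second possibility is that knockdown females are smaller, giving a smaller zone if distance is measured from the body outline. Equal circles centred on each female remove that geometric bias. Any real response to her size is part of the preference, although it would prevent attributing the result to pheromones alone.

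With no preference at all, alternating sides would leave the mean near 50%. Individual males could still score near either extreme by staying with the first female encountered, which adds scatter without favouring a genotype.

The mean percentage should therefore be a sound measure of relative courtship preference among responsive males, correct in direction and probably slightly compressed towards 50%. Values reliably below 50% indicate that knockdown females are less attractive, and values above it indicate that they are more attractive.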